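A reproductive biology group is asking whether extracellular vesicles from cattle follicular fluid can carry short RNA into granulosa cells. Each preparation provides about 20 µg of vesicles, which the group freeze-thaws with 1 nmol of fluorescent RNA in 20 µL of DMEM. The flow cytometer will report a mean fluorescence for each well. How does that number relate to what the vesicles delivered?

A cell's fluorescence is approximately the sum of autofluorescence A, free RNA uptake U and vesicle-dependent uptake V.

Ultracentrifuging away the free RNA removes U, but leaves only a fraction r of the vesicle-associated cargo. Assuming uptake is proportional to dose, the reading becomes A + rV. For preparations this small, r can approach zero after a single spin. An effective carrier then reads as A, just like an inactive one.

Omitting the spin gives F(mixture) = A + U + V. Because most RNA probably remains unbound, the same input without vesicles gives F(free) ≈ A + U. Therefore:

V ≈ F(mixture) − F(free).

Accordingly, put the complete mixture on about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum. Give controls the full 1 nmol in matching buffer, making both 4 µM. Incubate for 4 hours, wash, measure and subtract.

A positive V does not establish encapsulation or cytosolic entry. Little is known about r across vesicle sources, so compare fluorescence on capture beads before and after any cleanup you consider.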